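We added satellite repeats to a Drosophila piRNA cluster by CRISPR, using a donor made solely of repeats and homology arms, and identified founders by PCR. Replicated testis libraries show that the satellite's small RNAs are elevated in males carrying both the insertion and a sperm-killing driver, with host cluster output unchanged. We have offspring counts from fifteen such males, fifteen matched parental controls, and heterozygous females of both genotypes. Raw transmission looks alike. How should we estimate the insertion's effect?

Correct each male's transmission for viability and compare the genotypes as they stand. A null would call for excision and retesting if a marker's strong promoter remained in the cluster, since that can mask an effect despite abundant reads. This donor carried only repeats and homology arms, so there is nothing to excise.

The correction follows from how offspring reach the count. Suppose a fraction k of fertilizing sperm carry the driver, and driver offspring survive w times as well as their siblings. The expected ratio of driver adults D to non-driver adults N is then D/N = wk/(1 − k).

Sperm killers do not act in mothers, so there k is one half and the progeny ratio equals w. Estimate w from each genotype's females and rearrange to obtain k = D/(D + wN).

Calculate k for every father, and report the difference between genotypes with a confidence interval, treating fathers as replicates. If the interval lies tightly around zero, conclude that this RNA dose does not appreciably alter drive by this haplotype.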